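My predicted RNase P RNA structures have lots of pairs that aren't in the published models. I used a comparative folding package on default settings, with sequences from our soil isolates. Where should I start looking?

Start with the alignment and the diversity of your sequences. Comparative folding relies on compensatory changes, so nearly identical isolates give it little evidence against plausible but wrong stems. If your package uses a pairwise grammar trained on diverged homologues, it may even add pairs by reading conserved loops as stems. Check by comparing pair counts for one sequence folded against itself and with the matching single-sequence grammar. Very divergent sequences cause trouble too, because they get misaligned. Calculate pairwise identities and aim for a set at roughly 60 to 85%. If most exceed 90%, remove duplicates and add homologues from Rfam. Fold bacterial types A and B separately, since soil will give you both and their architectures differ.

Next, consider pseudoknots. Most packages exclude them by default, so they cannot recover all the RNase P helices together, notably P4 and, in type A, P6. The stranded bases then get paired with something else. Force those positions to stay unpaired during folding and add the known helices afterwards. Check the sequence ends as well, because flanking DNA adds spurious stems, while PCR fragments made with internal primers lack the partners for some real ones.

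Some extra pairs may be fine. Published comparative models are conservative, often leaving pairs out where evidence is lacking, and peripheral helices vary between lineages. One or two pairs extending a known helix are rarely a concern.

The quickest way to separate these is to run a sequence with a published structure, such as E. coli for type A or B. subtilis for type B, through the same pipeline with your isolates, and mark where its extra pairs fall. Scattered weak stems suggest too little diversity, errors in gappy regions suggest misalignment, and errors around P4, P6 or the ends point to pseudoknots or boundaries. If the package reports pair probabilities, see how many extras survive a cutoff of about 0.8.

If you mainly need good structures, I would align the sequences to the matching Rfam model with Infernal's cmalign, transfer its consensus structure, restore the pseudoknots and fold only the insertions. Test any new helix with R-scape before claiming it.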